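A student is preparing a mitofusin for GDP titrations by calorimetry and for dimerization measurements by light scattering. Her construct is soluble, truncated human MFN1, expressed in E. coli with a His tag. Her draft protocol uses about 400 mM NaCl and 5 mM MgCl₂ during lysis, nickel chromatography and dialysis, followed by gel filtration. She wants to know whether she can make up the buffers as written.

Use the buffers as written. The reason follows from what determines occupancy at the end of a purification.

A GTPase leaves the cell with nucleotide bound. If released nucleotide is washed away, the fraction still occupied after time t is roughly f = exp(−kt), where k is the effective release rate. A titration mainly counts vacant sites, so apparent stoichiometry scales with 1 − f. Likewise, only protein that starts as monomer can show new dimer formation.

Trouble therefore arises when kt is small. That happens with truncated MFN2, whose GDP release is about an order of magnitude slower than MFN1's and whose dimers persist after hydrolysis. Dividing k by ten turns f into its tenth root, so a trace becomes a large share. MFN2 consequently needs magnesium withheld until gel filtration, with 1 M NaCl through lysis and Ni-NTA and 800 mM in dialysis.

Her protein is MFN1, which sheds its nucleotide during an ordinary purification. She can keep the magnesium and moderate salt, gel-filter into her assay buffer, and make both measurements as planned.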